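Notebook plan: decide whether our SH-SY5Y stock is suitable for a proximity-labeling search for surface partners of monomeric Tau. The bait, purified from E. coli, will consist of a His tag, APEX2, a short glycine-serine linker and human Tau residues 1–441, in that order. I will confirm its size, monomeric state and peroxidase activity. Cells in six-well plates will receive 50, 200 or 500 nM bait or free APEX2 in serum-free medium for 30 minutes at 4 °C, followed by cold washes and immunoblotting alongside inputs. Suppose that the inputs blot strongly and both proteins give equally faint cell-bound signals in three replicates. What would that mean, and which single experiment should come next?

We would be tempted to blame the cells, so we should consider what the comparison can establish. Strong inputs show that both proteins are detectable, and three replicates make a handling accident unlikely. Free APEX2 defines background sticking. However, nothing in the design shows that our bait binds as Tau itself does, since size, monomeric state and peroxidase activity could all be normal in a fusion that binds poorly.

The conditions seem reasonable. Incubating at 4 °C suppresses uptake but permits surface binding, and serum-free medium removes competitors. Washing could strip weak interactions, though we would expect some Tau to remain on heparan sulfate at 500 nM. SH-SY5Y cells should ordinarily offer such sites, so a stock with essentially none would be somewhat surprising.

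That leaves the construct as a serious candidate. APEX2 is far from Tau's basic repeats in sequence, but Tau is flexible and makes long-range contacts, so a folded enzyme on a short linker could alter its presentation. We cannot assume it does, yet trying another cell line with the same unvalidated bait could simply give us another ambiguous negative. Tau without APEX2 tests our stock directly. If it binds while the fusion fails, the bait is at fault, whereas joint failure shifts suspicion to the cells or assay. Keeping the His tag lets us compare all the proteins through one epitope without detecting endogenous Tau.

The result would mean no detectable Tau-dependent binding by this fusion, leaving the stock's suitability undecided. Interference from APEX2 is a plausible risk, although we cannot confidently call it the cause. Next, repeat the binding assay on the same stock with monomeric His-tagged Tau 1–441 lacking APEX2, alongside equimolar fusion and free His-APEX2, and read them all by anti-His immunoblot against their inputs.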